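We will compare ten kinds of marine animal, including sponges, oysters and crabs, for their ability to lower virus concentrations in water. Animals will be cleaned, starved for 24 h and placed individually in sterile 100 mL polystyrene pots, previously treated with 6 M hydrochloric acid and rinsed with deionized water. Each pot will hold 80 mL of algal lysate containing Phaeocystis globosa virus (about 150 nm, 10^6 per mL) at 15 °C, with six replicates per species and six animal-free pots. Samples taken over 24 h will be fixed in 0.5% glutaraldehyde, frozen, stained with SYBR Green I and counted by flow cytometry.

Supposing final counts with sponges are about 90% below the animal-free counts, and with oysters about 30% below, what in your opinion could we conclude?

The design measures the loss of free virus particles from water, so the first question is whether anything besides the animals could produce the differences. Viruses can adsorb to polystyrene, and a small pot has a fairly large wall area for its volume. However, the animal-free pots have the same plastic, acid treatment, lysate and incubation time, and the results are expressed against their final counts. Wall losses are therefore already included in the baseline, as are spontaneous decay and losses during fixation and freezing.

For adsorption to explain the result, the animals would have to make the walls take up far more virus. Their pumping could stir the water somewhat, but oysters pump too, and organic matter in the lysate will tend to coat the plastic and reduce sticking. This is not a plausible source of a tenfold difference.

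The measurement range is also suitable. If controls remain near 10^6 per mL, oyster pots will contain about 7 × 10^5 and sponge pots about 10^5 per mL, both countable for a large virus that stains brightly. Assuming steady exponential loss, net clearance is the volume multiplied by the natural logarithm of the control-to-animal count ratio, divided by time. This gives roughly 8 mL per hour for a sponge and 1.2 mL per hour for an oyster. With six replicates, the sponge effect should be unmistakable, while the precision of the smaller oyster effect will depend on variation between individuals.

Provided the replicates agree reasonably well, you could conclude that both animals remove this virus from the water and that, per individual under these conditions, sponges are much more effective. They remove about 90% in 24 hours against the oysters' 30%, corresponding to a clearance rate roughly six to seven times higher.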